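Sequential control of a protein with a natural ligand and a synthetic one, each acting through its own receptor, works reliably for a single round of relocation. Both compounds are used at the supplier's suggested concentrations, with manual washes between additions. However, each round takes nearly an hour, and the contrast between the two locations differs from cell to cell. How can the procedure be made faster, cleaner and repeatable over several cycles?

I'd tackle washout first, since residual ligand probably both slows each switch and leaves the two receptors competing for the protein. Suggested concentrations are often well above what you need, so run a threefold dilution series of each and use the lowest dose giving about 90% of full relocation.

If one receptor was engineered from the other, also test each ligand against the wrong receptor, since cross-talk blurs contrast. Micromolar abscisic acid ester (ABA-AM) can weakly activate the mandipropamid receptor PYR^Mandi, while mandipropamid spares the natural receptor PYL. For that pair, start with 200 nM ABA-AM, release with 20 µM of the antagonist PANMe, then add 200 nM mandipropamid.

Replace manual washes with warm perfusion, roughly ten chamber volumes per minute or two. Adding 0.1 to 0.5% BSA to the wash helps remove hydrophobic compounds, as does using glass and PTFE instead of silicone.

Then time arrival and release separately for each ligand. Slow arrival points to permeability or dose, so try a brief, stronger pulse or a more permeable analog, provided it stays selective. Release that stays slow under flow points to tight binding, which needs a competing antagonist or a more reversible receptor pair. Rapamycin, for example, barely washes out.

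The variable contrast most likely reflects expression ratios. Express the components from one construct, preferably stably, with both anchors in excess of the cargo, and sort for modest expression. Plotting contrast against each cell's anchor-to-cargo ratio will confirm this.

Validate over five cycles with a vehicle control, normalizing each cell to its own baseline. A shrinking response suggests ligand buildup or bleaching. If one step remains limiting, replace it with a light-controlled pair such as iLID, which reverses in about a minute without washing.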